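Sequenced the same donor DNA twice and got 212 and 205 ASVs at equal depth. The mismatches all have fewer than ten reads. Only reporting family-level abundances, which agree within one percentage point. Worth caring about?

No, that is good technical agreement. Variants with fewer than ten reads drop in and out through random sampling and denoising thresholds, even at equal depth. A difference of about 3% in ASV count is unremarkable, and those few reads barely affect family abundances, so there is no reason to resequence.

For the write-up:

1. Use one replicate, chosen by a neutral rule such as the run shared with your other samples, or sum the counts. Either way, treat them as one biological sample.

2. Keep your existing filtering and apply it to every sample, without tuning it to make these two match.

3. State that technical replicates agreed within one percentage point at family level.

The rare variants would matter only if you later claimed that a particular donor ASV was absent or had failed to engraft.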